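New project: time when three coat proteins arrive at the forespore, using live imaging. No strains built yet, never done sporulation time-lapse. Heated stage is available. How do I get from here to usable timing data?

I'd make one strain per protein, each with the same green tag and a shared red reference, then film them on agarose pads and time arrival relative to engulfment. Assuming B. subtilis, allow about two months.

- Build single-copy fusions under their native promoters, at the native locus or amyE. Replicating plasmids can leave some spores dark even when the marker is retained, which you could mistake for late or failed arrival. Use one fast-maturing tag, such as monomeric superfolder GFP, so maturation delays are comparable. Try both termini if there is no established fusion.
- Check that each strain makes normal numbers of heat-resistant and lysozyme-resistant spores, ideally with the fusion as the only copy.
- Practice on wild type while cloning. Grow in CH medium to an OD600 of about 0.6, resuspend in Sterlini-Mandelstam medium at 37 °C, and follow septation and engulfment with FM4-64.
- Take hourly snapshots of each fusion from hours 2 to 8. These locate your filming window and provide a fallback if movies prove difficult.
- For movies, spot cells about two hours after resuspension onto 1.5% agarose made with supernatant from that culture, plus about 0.5 µg/mL FM4-64. Use a Gene Frame with air channels beside the pad, since sporulation needs oxygen.
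- Image with a 100× phase objective and autofocus every 10 minutes for 8 to 12 hours, using the lowest workable illumination. Compare sporulation with an unilluminated field to check for damage.

Focus drift is the usual first obstacle. An oil objective draws heat from the sample, so add an objective heater or enclosure and equilibrate for at least an hour.

Define arrival beforehand, for example as forespore signal exceeding mother-cell background for two consecutive frames. Score the first cap and full encasement separately. Align cells to the start of membrane curvature, or to phase brightening for late proteins, and aim for 50 cells per strain on each of three days.

If two proteins arrive within a frame or two, image them together in two colors, with both fusions integrated, then swap the tags to rule out maturation effects.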